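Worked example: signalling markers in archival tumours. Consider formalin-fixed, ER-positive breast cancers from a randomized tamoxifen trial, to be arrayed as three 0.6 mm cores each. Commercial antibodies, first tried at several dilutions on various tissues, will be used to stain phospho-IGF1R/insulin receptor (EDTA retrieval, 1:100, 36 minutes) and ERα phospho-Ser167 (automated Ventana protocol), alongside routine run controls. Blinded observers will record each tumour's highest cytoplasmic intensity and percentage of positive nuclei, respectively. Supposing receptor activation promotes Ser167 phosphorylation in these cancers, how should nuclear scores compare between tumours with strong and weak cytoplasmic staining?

Let's draw the chain. Activated IGF1R or insulin receptor signals through PI3K, AKT and S6K, and through MAPK and RSK, which can phosphorylate ERα at Ser167. Activated receptors also internalise, so cytoplasmic staining is a reasonable upstream readout.

Now we ask whether the stains report phosphorylation. Dilution trials and run controls don't establish that, and the receptor antibody could recognise unphosphorylated protein or related kinases. Off-target binding would have to dominate to erase the relationship, however, and nothing given suggests it does. Phosphatase-treated sections and stimulated versus inhibited cell pellets would check this.

We also know that phosphates are lost when fixation is slow. Poorly preserved blocks could read low for both markers, which would tend to exaggerate a positive association. Erasing it would take near-universal loss, which we would see as largely blank staining. An unrelated phospho-marker would help us gauge the preservation effect.

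So, under our supposition, strongly staining tumours should have a higher average percentage of Ser167-positive nuclei than weakly staining ones. We expect considerable overlap, because other pathways feed the same site and ER abundance varies. That result would fit the mechanism, although co-staining alone would not prove it.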